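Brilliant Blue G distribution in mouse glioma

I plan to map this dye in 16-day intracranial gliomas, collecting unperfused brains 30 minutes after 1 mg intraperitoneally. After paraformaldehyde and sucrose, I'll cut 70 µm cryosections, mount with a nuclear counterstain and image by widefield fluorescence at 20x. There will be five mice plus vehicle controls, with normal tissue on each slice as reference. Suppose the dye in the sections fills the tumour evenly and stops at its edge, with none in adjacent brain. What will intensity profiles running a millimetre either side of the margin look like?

Paraformaldehyde, sucrose and aqueous mountant could each extract or move some noncovalently bound dye, but the stated distribution is that in the sections, so earlier redistribution is already accounted for. Brilliant Blue G also binds protein well, which limits movement after mounting. That binding makes the otherwise barely fluorescent dye emit in the far red, well away from a blue nuclear counterstain such as DAPI, so densely packed tumour nuclei should contribute little. Blood left in unperfused vessels absorbs weakly at these wavelengths and should cause only local irregularities.

Section thickness deserves more attention, because widefield imaging collects out-of-focus light that could suggest dye beyond the tumour. With a typical 20x objective, light from planes 35 to 70 µm out of focus spreads sideways by roughly 15 to 50 µm. Scattering adds a faint tail, and a margin running obliquely through the section adds some tens of micrometres. To create a misleading gradient or accumulation on a profile spanning two millimetres, the spread would need to reach several hundred micrometres. Blurring a uniformly filled region also softens its edge without creating a bright rim.

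The profiles should therefore look like a slightly rounded step. Intensity will hold a high, roughly flat plateau within the tumour, fall through about half height at the margin over roughly 50 to 100 µm, and settle near the vehicle background for the rest of the millimetre of normal brain. The narrow tail just outside the edge is expected from the optics and should not be read as dye penetration.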